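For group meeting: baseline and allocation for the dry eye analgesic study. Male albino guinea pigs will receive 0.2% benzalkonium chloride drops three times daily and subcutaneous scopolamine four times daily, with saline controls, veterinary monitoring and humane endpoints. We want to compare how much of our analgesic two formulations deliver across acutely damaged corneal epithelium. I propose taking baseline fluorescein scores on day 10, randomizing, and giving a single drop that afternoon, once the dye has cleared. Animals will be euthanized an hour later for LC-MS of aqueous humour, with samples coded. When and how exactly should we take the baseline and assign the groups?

The endpoint is drug in aqueous humour, so I need the baseline to capture barrier damage without changing it. Could the fluorescein itself distort the comparison? A small dose should leave the tear film within hours, even with tearing suppressed, and chromatography with mass detection should distinguish any residue from the analgesic. Both groups receive it equally, so I see little reason for a separate scoring day.

Would the damage drift between scoring and dosing? Corneal epithelium heals quickly, which favours the proposed same-day baseline. Benzalkonium chloride also increases permeability, but that is part of the intended injury. What matters is that the interval since the last application is equal across animals, and long enough that leftover liquid does not dilute the test drop.

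That leaves variation in severity, which could easily rival the formulation effect. With small groups, simple randomization could put the worst corneas together, so I would block on score. Two eyes from one animal are not independent, so I would designate one study eye in advance.

I am fairly confident the plan can go ahead as proposed. On day 10, score at about 09:00, before the first benzalkonium dose. Instil 1 µL of 1% preservative-free fluorescein without topical anaesthetic, blink the lids gently, and photograph under blue light at two minutes for masked grading on a fixed scale. Apply predefined exclusions, such as deep ulceration, then rank the animals and randomize adjacent pairs between formulations, treating saline controls as their own stratum. Give the morning benzalkonium after scoring, omit later applications, and keep scopolamine on schedule. Dose about five hours later, once the dye has cleared, staggering animals so that the intervals match and each is sampled at exactly 60 minutes.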